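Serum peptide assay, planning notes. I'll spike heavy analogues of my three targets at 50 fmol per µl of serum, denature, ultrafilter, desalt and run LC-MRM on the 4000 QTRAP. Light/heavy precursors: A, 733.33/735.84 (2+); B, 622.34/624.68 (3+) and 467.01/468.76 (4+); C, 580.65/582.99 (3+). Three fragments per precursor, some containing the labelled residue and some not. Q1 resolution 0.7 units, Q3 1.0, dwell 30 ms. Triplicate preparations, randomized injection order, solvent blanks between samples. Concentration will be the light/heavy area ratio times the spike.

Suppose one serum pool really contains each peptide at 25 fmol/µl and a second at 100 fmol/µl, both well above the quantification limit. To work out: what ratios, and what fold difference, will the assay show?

The area ratio will track concentration provided that each channel records only its intended form. Light and heavy peptides co-elute, and fragments lacking the labelled residue have identical masses, so those transitions rely entirely on Q1 for separation. The precursor gaps are 2.51 m/z for A, 2.34 for triply charged B and C, and 1.75 for quadruply charged B. A Q1 width of 0.7 passes roughly 0.35 on either side of its setting, so even the closest pair is five half-widths apart.

The natural isotope envelope of the light peptide does extend towards the heavy channel. However, the labels add about 5 Da to A and 7 Da to B and C. For A, the heavy window admits mainly the light M+5 peak and some M+4 at its edge. For quadruply charged B, it admits roughly M+6 to M+8. In peptides of about 1,460 to 1,860 Da, these contributions should amount to roughly 1% of the monoisotopic signal or less. Even a full 1% leak would only change a ratio of 2 to 1.96 and a ratio of 0.5 to 0.498, giving a 3.94-fold difference. Compressing the fold difference by a tenth would require about 8% leakage.

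In the other direction, the heavy isotope envelope extends away from the light channel. Unlabelled peptide in the standard could contribute, but it is normally well below 1%, which is small against a lowest ratio of 0.5. Preparation losses and ion suppression affect both forms alike, because the spike is added first.

The assay should therefore show light/heavy ratios of about 0.5 for the 25 fmol/µl pool and about 2.0 for the 100 fmol/µl pool, a fourfold difference. This holds for all three peptides and both charge states of B, whether or not the fragment carries the label.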